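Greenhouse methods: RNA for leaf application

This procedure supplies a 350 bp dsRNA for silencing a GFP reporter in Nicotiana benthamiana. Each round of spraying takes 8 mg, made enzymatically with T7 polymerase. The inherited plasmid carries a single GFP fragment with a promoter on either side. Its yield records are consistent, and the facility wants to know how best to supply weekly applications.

1. Replace the inherited plasmid with one whose promoters point away from a central spacer of about 225 bp. Transcribing one fragment from both ends can forfeit two-thirds or more of the attainable yield, apparently through polymerase interference.
2. Place a GFP fragment on each side, as direct repeats, and verify the clone. This arrangement makes one side produce sense RNA and the other antisense.
3. End each transcription unit with three terminators, and cut only the backbone. Cutting at the fragment ends preserves the main yield benefit but gives more apparent multimers.
4. Run a two-hour, 37°C pilot with 250 fmol of DNA in 20 µL. Include the inherited plasmid, since the benefit is not established across kits and incubation times.
5. Apply DNase and RNase T1 before cleanup. Without trimming, variable tails undermine the purity gained from terminators.
6. Quantify the cleaned RNA: µg = A260 × 46.5 × dilution factor × mL. Correct for the full-length proportion on a native gel, because only that amount should determine the weekly reaction volume.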